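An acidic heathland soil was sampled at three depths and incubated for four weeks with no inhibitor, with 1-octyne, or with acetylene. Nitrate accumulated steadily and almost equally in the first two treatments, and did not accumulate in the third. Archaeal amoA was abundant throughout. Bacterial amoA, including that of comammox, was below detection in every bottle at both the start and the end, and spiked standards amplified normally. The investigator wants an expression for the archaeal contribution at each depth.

Take the octyne-resistant nitrate production as the archaeal rate, and divide it by the control rate to obtain the share. This follows from how the nitrate arises.

Let A and B be the uninhibited archaeal and bacterial rates. Acetylene shows no background production to subtract, so the control makes nitrate at A + B. If octyne spares archaea and leaves a fraction f of bacterial activity, the treated bottle makes it at A + fB. With steady rates and the archaeal share defined as a = A/(A + B), the ratio becomes:

R = (A + fB)/(A + B) = a + f(1 − a).

The ratio therefore exceeds the true share by fB/(A + B). That excess matters where ammonia-oxidizing bacteria are present and keep working under octyne, as can happen in sediment.

In this soil, functioning assays detected no such bacteria before or after incubation. B is effectively zero, so the excess vanishes whatever f might be, leaving R = a. Report the ratio and its replicate uncertainty for each depth. Archaea account for essentially all the measured nitrification.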